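Anyone working on polymerases would take a published loop deletion to remove just a loop. I've been reading that the boundary can also take out an arginine that steadies the DNA. The crippled enzyme makes the whole loop seem indispensable, yet with that arginine put back it works about normally on the same substrate.

My other reading concerns ATG2A, which ties membranes together and ferries lipids across. Mutants meant to stop the ferrying can apparently weaken the tie too, though the evidence is slight. Their failure to rescue cells can't establish that ferrying is required. I see a borrowed variant in both stories, carrying a loss that nobody ordered. Now for my own job.

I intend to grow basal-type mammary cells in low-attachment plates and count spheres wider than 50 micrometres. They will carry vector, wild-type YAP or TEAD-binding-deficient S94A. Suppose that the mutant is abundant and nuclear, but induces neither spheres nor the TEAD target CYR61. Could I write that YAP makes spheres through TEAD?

I too would be borrowing a variant and checking only the loss I expected. Whatever else depends on the altered spot can vanish unnoticed, inflating the importance of the function I had in mind. Silent CYR61 would confirm the intended damage, like showing that the loop is gone. My equivalent of the arginine is YAP's association with serum response factor, which supports sphere formation. I'd be awarding its contribution to TEAD.

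So I could claim only that the mutated region matters. S94A weakens association with both factors, and in such cells TEAD depletion actually yields more spheres. With no separate hinge to restore, I'll go after the partner instead. I'll measure which TEADs are expressed and knock them down together, crossing control and TEAD shRNA with vector and wild-type YAP. Once CYR61 and ANKRD1 are down, I'll call TEAD required only if YAP's gain over vector disappears in healthy cells.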